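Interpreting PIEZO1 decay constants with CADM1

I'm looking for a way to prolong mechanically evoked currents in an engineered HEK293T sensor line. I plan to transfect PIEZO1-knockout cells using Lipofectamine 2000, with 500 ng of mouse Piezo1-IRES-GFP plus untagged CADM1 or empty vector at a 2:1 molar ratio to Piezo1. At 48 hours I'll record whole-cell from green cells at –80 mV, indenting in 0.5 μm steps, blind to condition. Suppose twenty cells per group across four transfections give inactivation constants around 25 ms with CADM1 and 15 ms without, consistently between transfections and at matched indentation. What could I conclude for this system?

You could conclude that co-expressing CADM1 slows PIEZO1 inactivation in these cells, lengthening the time constant by about 10 ms, or roughly 1.7-fold. For the same peak current and an approximately exponential decay, that means about two-thirds more charge during a sustained indentation, which is the kind of prolongation you want.

The comparison supports this well. The knockout background removes endogenous PIEZO1 currents, the empty vector controls for the added DNA, and matched indentation at a fixed voltage keeps stimulus depth and voltage dependence from explaining the difference. Blinding guards against biased cell selection, and agreement across four transfections makes a batch effect unlikely. Any green cells that failed to express CADM1 would tend to shrink the difference.

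Overexpression might drive an association that is rare at native levels. That would matter if you were claiming that CADM1 regulates PIEZO1 in a tissue, but your sensor is itself an engineered HEK293T cell expressing introduced proteins. The conditions you are testing are the ones you intend to use, and the longer current is just as useful whether it depends on high expression, direct binding or an indirect change in membrane mechanics.

It is reasonable to go ahead with CADM1 in the sensor line, using the expression achieved with the 2:1 ratio as your target and choosing clones with decay constants near 25 ms.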